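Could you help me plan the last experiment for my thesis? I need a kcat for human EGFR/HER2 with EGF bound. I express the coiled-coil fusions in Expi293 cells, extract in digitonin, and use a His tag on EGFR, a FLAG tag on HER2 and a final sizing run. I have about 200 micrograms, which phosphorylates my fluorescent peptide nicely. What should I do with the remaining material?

Spend some on quantitative mass spectrometry first. Your workflow can leave EGFR homodimers about as abundant as heterodimers, and both contribute signal. From the EGFR:HER2 molar ratio R, calculate the heterodimer share as 2/(R + 1), provided nothing else is present. Until then, your kcat describes only the preparation. Next, substitute a flexible linker for EGFR's dimerization arm (precursor residues 266–281). This impairs homodimerization while retaining HER2 association and phosphorylation, helping you distinguish the two activities. The mutant has not been validated for turnover assays, so confirm its subunit ratio before comparing rates.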